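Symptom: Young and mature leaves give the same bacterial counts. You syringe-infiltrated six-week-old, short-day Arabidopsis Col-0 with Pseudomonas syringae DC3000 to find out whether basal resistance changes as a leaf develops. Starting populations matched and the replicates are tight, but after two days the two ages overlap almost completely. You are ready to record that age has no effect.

Possible cause: DC3000 can hide a real resistance difference, probably because its coronatine suppresses salicylic acid defenses inside the leaf. Bypassing the stomata does not prevent this.

Remedy: Infiltrate an existing coronatine-deficient strain alongside its parent, each at OD600 0.0002, using still-dividing and full-sized leaves on the same plants. At 48 hours, test the age × strain interaction on log₁₀ CFU/cm². If only the mutant grows better in young leaves, mature leaves have resistance that the wild type overcomes. Results differ between labs, so confirm yours in three independent experiments.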